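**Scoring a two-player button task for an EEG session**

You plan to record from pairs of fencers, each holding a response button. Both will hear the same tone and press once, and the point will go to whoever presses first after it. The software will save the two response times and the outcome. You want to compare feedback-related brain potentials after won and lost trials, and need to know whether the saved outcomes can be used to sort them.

**Background.** Two people reacting at full speed to one cue often press close together. That causes trouble in cooperative games that award a joint win for a gap below (RT1 + RT2)/8. Racing often satisfies that rule, and delaying loosens it, so wins alone cannot establish coordination. Results are not uniform across labs, and anyone running such a game should look at their own pilot response times and raw gaps before interpreting or changing the score.

**What to check.** Look at what earns the point. In your task it goes to the earlier press. Speed is the behavior you are asking for, and there is no synchrony margin that waiting could widen. A win says only that one fencer was quicker on that trial, which is all your sorting requires. A tight cluster of short response times is therefore no sign of a fault.

**Action.** Leave the scoring and instructions as they are, with no penalty for speed. Sort the EEG epochs by the saved outcomes and compare won and lost trials as usual.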